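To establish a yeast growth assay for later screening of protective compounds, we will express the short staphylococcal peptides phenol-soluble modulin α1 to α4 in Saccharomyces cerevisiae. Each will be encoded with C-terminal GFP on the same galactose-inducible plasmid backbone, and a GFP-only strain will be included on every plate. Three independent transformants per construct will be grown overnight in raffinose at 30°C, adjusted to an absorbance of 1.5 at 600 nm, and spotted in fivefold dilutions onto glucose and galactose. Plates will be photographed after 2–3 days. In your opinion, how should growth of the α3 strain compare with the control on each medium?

Glucose represses the promoter, so peptide toxicity should appear only on galactose. PSMα3 is a strongly membrane-active, amphipathic helix, and sustained expression is likely to damage yeast membranes. GFP is roughly ten times larger and could alter its potency, but a C-terminal tag leaves the helix intact and available to bind membranes. The GFP-only strain accounts for the burden of the tag, and a toxic fusion is sufficient for the intended screen.

The α3 strain should therefore match the control on glucose and grow clearly worse on galactose, with thinner spots that fade out earlier in the dilution series in all three transformants.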